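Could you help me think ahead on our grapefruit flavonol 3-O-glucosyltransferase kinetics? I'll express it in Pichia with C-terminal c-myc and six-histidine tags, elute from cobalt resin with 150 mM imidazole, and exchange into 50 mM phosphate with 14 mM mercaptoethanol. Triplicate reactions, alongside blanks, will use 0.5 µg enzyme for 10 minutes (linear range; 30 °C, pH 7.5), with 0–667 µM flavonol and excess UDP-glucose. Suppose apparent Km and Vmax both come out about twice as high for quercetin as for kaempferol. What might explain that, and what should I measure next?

That result would mean the enzyme has about the same catalytic efficiency with both flavonols, because Vmax/Km is unchanged. Quercetin turns over twice as fast at saturation, but neither is preferred at low concentration. The leading explanations are slower product release or more nonproductive binding with kaempferol, and I would next measure inhibition by the two 3-O-glucosides.

Both explanations move Km and Vmax together. If kaempferol glucoside leaves slowly, the enzyme stays occupied longer, so it turns over more slowly and saturates at a lower substrate concentration. If kaempferol sometimes binds with its 3-hydroxyl facing away from the sugar donor, both constants fall by the same factor. Quercetin's extra 3′-hydroxyl could plausibly affect either release or orientation, so its higher Km need not mean weaker productive binding.

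Flavonols may not stay dissolved at 667 µM, and a solubility ceiling for kaempferol could lower both fitted constants. That matters only if precipitation begins before the enzyme saturates, which you can check by spinning enzyme-free mixtures and reading the supernatant absorbance. The tags and purification are shared by both sets of reactions, and the buffer exchange removes the imidazole, so these are unlikely explanations.

For the follow-up, titrate each glucoside, and UDP separately, at several flavonol concentrations. Stronger inhibition by kaempferol glucoside would support slower release, although affinity alone does not give a release rate. If you can make enough enzyme, a rapid-quench experiment is more decisive. An initial burst of product would place the slow step after sugar transfer, whereas no burst and a slower single turnover with kaempferol would point to positioning or chemistry. Finally, an equimolar mixture of the flavonols, analysed by HPLC at low conversion, should give roughly equal amounts of the two glucosides if their efficiencies really match.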